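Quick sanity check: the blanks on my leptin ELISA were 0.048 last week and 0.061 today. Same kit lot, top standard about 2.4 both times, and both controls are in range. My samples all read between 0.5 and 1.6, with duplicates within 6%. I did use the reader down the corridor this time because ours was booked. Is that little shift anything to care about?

No, that shift is nothing to worry about, and you can use today's results. A rise of 0.013 is about half a percent of your top standard, and a different reader could easily account for it, as could ordinary variation in washing or substrate timing.

Everything that matters looks right:

- Both blanks are low, and the top standard is unchanged.
- Both controls are in range, and duplicates within 6% are good.
- Your lowest sample is about eight times the blank, well clear of the background.

Calculate the concentrations from today's own standard curve with your usual fit and blank handling, which takes care of any small offset shared by the wells. Note which reader you used and carry on. I would only look into it if the blanks climbed steadily over several runs or passed the kit's stated limit, in which case start with fresh wash buffer and check that the substrate is still colourless.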